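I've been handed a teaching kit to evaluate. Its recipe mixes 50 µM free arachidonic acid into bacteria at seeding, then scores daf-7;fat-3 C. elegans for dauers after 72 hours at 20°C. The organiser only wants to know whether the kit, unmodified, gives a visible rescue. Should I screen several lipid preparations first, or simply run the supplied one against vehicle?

This involves an outside dose and an inside target, where failure to enter is easily read as biological irrelevance. Undamaged leaf hairs look pectin-poor after a quick Toluidine Blue stain, probably just because the dye soaks in slowly.

The equivalent may well happen here. With this recipe the free acid gives no clear rescue, although methyl arachidonate at the same dose reduces dauers, presumably by crossing the worm's membranes more easily. A negative couldn't tell me that arachidonate doesn't matter.

But I'm only judging the kit. If its lipid can't get in, then "it doesn't work as supplied" is the correct answer, and success with another preparation wouldn't change that. I'll run the supplied free acid against vehicle, score at 72 hours, and report whether students would see a difference.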